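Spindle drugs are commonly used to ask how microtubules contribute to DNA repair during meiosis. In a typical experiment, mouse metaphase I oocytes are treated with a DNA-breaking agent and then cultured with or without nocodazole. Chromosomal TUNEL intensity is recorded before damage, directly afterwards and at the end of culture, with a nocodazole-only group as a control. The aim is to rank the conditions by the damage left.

Inspect bivalent shape before ranking. Damage combined with recovery without microtubules disorganises bivalents, and their TUNEL signal can drop below that of repairing controls although breaks persist. Drug-only and freshly damaged samples lack this combination and can appear reassuring. Count cruciform bivalents in the recovered groups, and treat weak staining of disorganised chromosomes as probable under-detection. Measure the remaining damage by comet assay, which does not rely on an enzyme entering chromatin, and accept improved repair only when both assays agree. Without comets, report the decrease and leave repair unranked.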